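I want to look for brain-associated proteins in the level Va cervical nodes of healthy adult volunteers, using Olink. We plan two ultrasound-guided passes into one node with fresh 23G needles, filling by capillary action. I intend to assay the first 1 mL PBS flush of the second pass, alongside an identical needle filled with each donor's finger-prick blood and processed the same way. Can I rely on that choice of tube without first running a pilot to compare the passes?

Yes. For healthy level Va nodes sampled by capillary action and read by Olink, the second pass's first flush gives more soluble protein signal and closer agreement between donors than the first pass's. Ordinary blood carryover does not account for this, since a needle of blood gives less signal and lacks hundreds of the proteins a broad panel detects in the aspirate. If a tube looks red, note that and keep it. Go ahead without the pilot, and credit a brain-associated protein to the node sample only when it exceeds that donor's blood control.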